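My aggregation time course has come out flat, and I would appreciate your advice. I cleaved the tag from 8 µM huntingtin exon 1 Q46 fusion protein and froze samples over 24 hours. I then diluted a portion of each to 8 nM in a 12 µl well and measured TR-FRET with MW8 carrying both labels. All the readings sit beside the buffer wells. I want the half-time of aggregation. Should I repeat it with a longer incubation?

Flat traces arise when dilution puts even fully aggregated protein below detection. MW8/MW8 TR-FRET needs roughly 40 nM aggregate, in monomer equivalents, and covers about a hundredfold range. Picomolar detection requires washed electrochemiluminescence. Your readings therefore say nothing yet about kinetics.

Reread the saved samples at 800 nM. Dilute fivefold, then combine 6 µl with 6 µl mix containing 2 ng MW8-terbium and 20 ng MW8-d2. Because that threshold is only loosely established, first dilute your 24-hour sample in twofold steps and confirm that the signal is proportional around 800 nM.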